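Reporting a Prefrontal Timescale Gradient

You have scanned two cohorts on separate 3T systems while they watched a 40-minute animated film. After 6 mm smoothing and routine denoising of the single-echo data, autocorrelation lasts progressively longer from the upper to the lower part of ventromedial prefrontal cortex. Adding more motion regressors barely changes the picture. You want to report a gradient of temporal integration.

Possible cause: Signal quality declines toward the sinuses. In smoothed images, the accompanying noise seems to fluctuate slowly, stretching autocorrelation. This can survive motion regression, so extra regressors do not validate the gradient.

Check: Map temporal signal-to-noise ratio (tSNR) as each voxel's original mean divided by its standard deviation over time. Fit a·exp(−bt) + c to about 100 seconds of autocorrelation lags and calculate decay time as ln[a/(0.1 − c)]/b, flagging any c of 0.1 or more. Plot decay against tSNR. A strong negative slope is the warning sign. Some labs do not see it, so establish whether you do.

Fix: Within each cohort, regress decay time on tSNR and keep the residuals. Correlate these maps across cohorts, and look for the gradient in both. Matching raw maps are insufficient because both scanners lose signal in similar places.

Interpretation: If the gradient vanishes, these data cannot separate it from signal quality. If it repeats, report structure beyond tSNR, while noting that an anatomical artifact remains possible.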